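Sulfur on a chitosan-coated gold slide can rise while the coating thins. The sulfur is meant to report a thiol grafted onto the chitosan, but at high reagent concentrations much of it sits on the metal, probably because the thiol displaces the film.

Likewise, the solid that calcium precipitates from a mild seaweed extract is often weighed as alginate, although it contains other polysaccharides. Each total has several sources, and crediting it to one inflates that one.

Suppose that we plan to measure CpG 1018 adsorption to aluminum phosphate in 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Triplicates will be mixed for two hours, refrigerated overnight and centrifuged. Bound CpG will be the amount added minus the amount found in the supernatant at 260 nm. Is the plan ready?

Here the total is a disappearance, and subtraction credits every route out of solution to binding. Missing CpG corresponds to the sulfur or the pellet weight. The extra contributor may be the detergent: 0.05% LDAO can remove unbound CpG, probably by precipitation, even in neutral saline that stays clear. Negatively charged aluminum phosphate should bind little, so most of its apparent uptake could be spurious.

Laboratories differ on this effect, so check before running. Carry aluminum-free CpG through the whole process with and without LDAO, read against matched blanks, and divide the first concentration by the second. The LDAO tube cannot be the sole reference, because it may lose CpG too. If recovery falls short, reduce or omit the detergent. Only when recovery is complete within replicate error should you add aluminum and calculate the bound fraction as 1 − (supernatant concentration/control concentration).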